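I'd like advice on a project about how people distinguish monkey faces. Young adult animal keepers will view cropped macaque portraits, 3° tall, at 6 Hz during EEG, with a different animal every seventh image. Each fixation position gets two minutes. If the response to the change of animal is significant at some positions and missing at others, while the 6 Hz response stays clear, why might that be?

Try portraits 6.7–12° tall before interpreting those gaps. With human faces, 3° images weaken young adults' identity responses, leaving patchy detection across positions while the base response almost always persists. That may reflect hard-to-extract detail or merely a smaller scalp signal.

Macaque portraits may suffer likewise, though the size they require could differ. In 8–10 keepers, interleave four one-minute trials at 3° with four at 8.5°, fixating just below the top of the nose. If identity amplitudes and individual z-scores are clearly lower at 3°, switch to the larger portraits.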